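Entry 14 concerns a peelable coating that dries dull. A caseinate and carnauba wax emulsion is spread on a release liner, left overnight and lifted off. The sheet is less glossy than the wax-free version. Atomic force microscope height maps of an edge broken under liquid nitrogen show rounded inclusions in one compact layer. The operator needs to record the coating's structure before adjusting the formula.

Check for wax at the faces first. Height maps, like fracture SEM, show shape and can miss boundaries between wax and protein. Remake the coating with Sudan III dissolved in the wax, keeping the drying unchanged. Inspect cross-sections at roughly 200× with differential interference contrast, using a wax-free sheet to recognize edge artifacts. Search several SEM fields on each face for crusts, including the liner side. If dyed bands accompany the inclusions, record partial stratification. Dullness alone cannot decide this, and "dispersed" requires dye throughout the thickness with no surface buildup.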